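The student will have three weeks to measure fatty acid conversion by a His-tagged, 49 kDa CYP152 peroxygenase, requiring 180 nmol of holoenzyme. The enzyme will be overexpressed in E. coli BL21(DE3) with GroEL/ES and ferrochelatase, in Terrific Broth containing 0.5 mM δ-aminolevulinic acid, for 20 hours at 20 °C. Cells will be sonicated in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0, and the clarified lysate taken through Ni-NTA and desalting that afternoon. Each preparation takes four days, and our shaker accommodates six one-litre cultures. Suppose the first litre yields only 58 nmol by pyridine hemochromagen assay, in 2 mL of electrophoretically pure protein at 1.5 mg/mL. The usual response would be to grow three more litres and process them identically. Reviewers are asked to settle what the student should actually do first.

A low yield could mean that much of the protein lacks heme, in which case improving incorporation might beat growing more cells. However, 2 mL at 1.5 mg/mL is 3 mg, or about 61 nmol of a 49 kDa protein. With 58 nmol of heme, occupancy is roughly 95%. Even allowing for error in the protein assay, extra δ-aminolevulinic acid or hemin reconstitution has little to offer.

Warmer or longer expression could make more polypeptide, but it could also outrun folding and heme supply, while colder expression would protect quality at the expense of quantity. Nearly full occupancy gives no reason to go colder. There may be room to push harder, but finding out costs four days for an uncertain gain. Similarly, less imidazole might capture more enzyme while admitting more contaminants, and more would risk recovery to improve a product that is already pure. At pH 8.0, 20 mM normally permits good binding, and nothing reported points to a loss on the column.

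What matters, then, is whether repetition supplies enough in time. Three more litres at the same yield would bring the total to 232 nmol, which is 52 nmol above the requirement. The new cultures need to average only about 41 nmol each, so they could fall nearly 30% short of the first and still suffice. They fit in the shaker together, and the expected 9 mg is well within the typical capacity of a small Ni-NTA column. Even if both preparations count against the three weeks, thirteen days remain for measurements. Optimisation would spend that time solving a problem that one more batch should remove.

The usual response is very likely to deliver enough holoenzyme. The student should start three more litres now and process them identically.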